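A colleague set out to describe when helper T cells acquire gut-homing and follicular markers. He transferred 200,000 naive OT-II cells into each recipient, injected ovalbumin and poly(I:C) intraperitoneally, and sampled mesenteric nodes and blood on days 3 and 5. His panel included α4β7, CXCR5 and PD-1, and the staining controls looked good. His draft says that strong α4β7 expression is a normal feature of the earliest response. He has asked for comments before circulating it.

The early claim needs a low-input comparison. Transfers of 50,000–200,000 OT-II cells raise the day 3 α4β7+ fraction in mesenteric nodes above that seen with 5,000. He cannot argue that competition for priming makes his estimate conservative, because the bias points upward. Nor can he estimate it from his own time course at a single dose. I recommend these steps.

1. Give separate groups 5,000, 50,000 and 200,000 cells with identical immunization, and harvest on days 3 and 5. The earlier day is essential because the doses converge by the later one.
2. Compare early phenotypes in nodes. At the lowest input, expect only around a hundred donor cells per gram of blood on day 3, which is too few to phenotype.
3. For every marker and day, calculate high-dose percentage minus low-dose percentage, using confidence intervals to judge convergence. Expect an α4β7 excess that shrinks toward zero, and no detectable shift in CXCR5+ or CXCR5+α4β7+ frequency.
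4. Weigh terminal blood and calculate, for each subset, relative egress = donor cells per gram of blood / donor cells in the nodes. Similar ratios across doses are expected and argue against altered exit, although survival and tissue entry also influence them.
5. Settle on the smallest input with sufficient events. By day 5, 50,000 cells should yield about as many as 200,000. If early blood work demands a large transfer, keep a low-dose node group and state that the early phenotype depends on dose.

He should also sample lymph before claiming that CXCR5+PD-1+ cells never leave the node, since they can be present there while undetectable in blood.

These expectations rest on one receptor and one regimen, and the mechanism is unresolved. Stable CXCR5 frequency does not guarantee unchanged germinal centers. He should titrate again if he changes the receptor, antigen dose, adjuvant or route.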